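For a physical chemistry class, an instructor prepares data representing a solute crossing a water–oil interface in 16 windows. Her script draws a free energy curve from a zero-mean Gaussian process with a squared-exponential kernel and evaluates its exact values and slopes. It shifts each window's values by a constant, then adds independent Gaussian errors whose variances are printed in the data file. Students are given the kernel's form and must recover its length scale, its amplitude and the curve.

Start from how the observations arise: y = g + Hb + ε. Here g holds the true values and slopes, b holds the offsets, and H marks each value's window and is zero for slopes.

With molecular trajectories, ε must also absorb kernel mismatch, numerical error and unmodeled correlations. Fixing it at sampling variances can then collapse the length scale, so value and force noise should be inferred. Here, however, the curve comes from the very kernel family being fitted, and the errors are independent with known variances. Nothing else needs absorbing, so fix the noise at D, the diagonal matrix of printed variances.

Differentiating k = w² exp[−(x−x′)²/(2ℓ²)] gives the joint covariance K of g. Because g and ε are independent, C = K + D. Integrating out b under a flat prior gives

P = C⁻¹ − C⁻¹H(HᵀC⁻¹H)⁻¹HᵀC⁻¹.

Leaving out observation i gives residual (Py)ᵢ/Pᵢᵢ with variance 1/Pᵢᵢ. Summing the Gaussian log densities yields ½Σᵢ[ln Pᵢᵢ − (Py)ᵢ²/Pᵢᵢ], up to a constant. Add log priors, sample only ℓ and w, and average the predicted curves.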